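A hasty reader, seeing macrophages export plenty of cholesterol into mouse serum, credits much of it to the transporter ABCA1. That expectation comes from human serum. In mouse serum the share is small, possibly because the transporter's favoured acceptor is less abundant.

Someone recording from a rat pup may similarly label the depth where slow waves change sign as an upper cortical layer. That holds in adults, but immature synaptic currents put the pup's reversal deeper. Both readers interpret a sound measurement with another group's yardstick.

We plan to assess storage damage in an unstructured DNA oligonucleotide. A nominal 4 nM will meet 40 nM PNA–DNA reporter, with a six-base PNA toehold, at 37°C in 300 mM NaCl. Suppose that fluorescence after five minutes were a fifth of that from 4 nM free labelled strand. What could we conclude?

Converting signal into amount assumes a completion time, and a time learned in one class of reactions will misrepresent a slower class. All-DNA displacement, our counterpart of human serum and adult cortex, would have finished. Applying that expectation here, we would declare four fifths of the stock damaged when all of it might be intact.

The reading cannot establish damage. Displacement from PNA does not level off at six bases, and even ten bring it only towards 10⁵ M⁻¹s⁻¹. Repeat with a ten-base toehold, expecting about ten to thirty minutes for 90% signal. Follow stored and fresh oligonucleotide side by side for at least an hour, and attribute a deficit to storage only if it persists after both curves level off and the fresh sample reaches the expected endpoint.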